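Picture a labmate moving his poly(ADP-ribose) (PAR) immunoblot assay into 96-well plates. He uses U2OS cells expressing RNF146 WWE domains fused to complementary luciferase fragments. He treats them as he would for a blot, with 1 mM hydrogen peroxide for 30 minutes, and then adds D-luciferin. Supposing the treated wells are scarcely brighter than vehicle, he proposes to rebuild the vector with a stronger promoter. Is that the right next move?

Readings like these can come from a working sensor given too much peroxide. Binding of the WWE domains to PAR drives a rise in light across about 12.5–50 µM in U2OS cells at 30 minutes, but further peroxide suppresses the signal. His blot dose exceeds that window about twentyfold, so it is a poor test of the vector.

He should test the existing cells with vehicle, serial twofold peroxide dilutions from 400 down to about 3 µM, and a separate 500 µM methyl methanesulfonate treatment. A companion line with nonbinding R163A in the N-terminal luciferase fragment's WWE provides a check on PAR-independent changes. Both lines get 30 minutes of treatment, then four minutes in medium containing 150 µg/mL D-luciferin before reading. Each is normalized to its own vehicle.

If neither agent produces a response, he should inhibit PARG to slow PAR breakdown and verify that both fragments are present. If the sensor brightens while the mutant stays flat, he should keep the vector and write a dose below the peak into the plate protocol.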